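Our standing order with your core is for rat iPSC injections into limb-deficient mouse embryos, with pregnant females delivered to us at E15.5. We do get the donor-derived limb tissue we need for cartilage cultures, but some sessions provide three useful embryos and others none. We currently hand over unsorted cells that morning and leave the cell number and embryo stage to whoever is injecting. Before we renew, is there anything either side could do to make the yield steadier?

Yes. The best first step is to write a fixed embryo stage and cell number into the order. Too few rat cells leave the limbs unrescued, while too many cause malformation or death before E15.5, so differences between injectors can matter a lot.

On our side, we suggest E3.5 blastocysts throughout, comparing about four, seven and ten cells over two or three sessions, with each dose transferred to separate recipients. We would then adopt whichever gives the most useful embryos per embryo transferred. Injecting fewer cells at the eight-cell stage is worth trying if contribution stays low, although it risks more losses.

On your side, thaw from one tested, low-passage bank on a fixed schedule and harvest about two days after passaging, while colonies are compact. Remove feeders and deliver strained single cells on ice, ideally within an hour of injection. If the line carries a reporter, sort for live, reporter-positive cells, which also keeps unlabelled cells from hiding useful chimeras. Check viability afterwards, and if sorting is hard on them, bank a uniformly bright subclone instead.

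Some variation is simply chance. At an average of one and a half useful embryos, roughly one session in five will give none even with identical technique. If you intercross heterozygotes, only a quarter of embryos are mutant, so fewer, larger sessions would help. A conditional cross or efficient CRISPR editing of zygotes could raise that fraction, but needs validating first.

Before renewing, let us compare our injection records with your counts of implantation sites, dead embryos, mutants and chimeras. Many deaths with weakly chimeric survivors would call for fewer cells, whereas full litters with little contribution would call for more or better cells. Few implantations would point to embryo handling or recipients at our end. If good chimeras are dying late, try collecting at E13.5 to E14.5, and freeze spare early-passage chondrocytes from good sessions to cover empty ones.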